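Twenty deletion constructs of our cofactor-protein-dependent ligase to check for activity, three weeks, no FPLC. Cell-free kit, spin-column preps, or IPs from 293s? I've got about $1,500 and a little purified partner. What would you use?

I'd use spin-column preps from E. coli, coexpressing each construct with untagged partner, provided the full-length ligase is active when made there. They give you enough protein to measure and normalize, with no endogenous mammalian partner to confuse the result, and twenty fit comfortably within your budget. Coexpression matters because a deletion may need its partner to prevent aggregation as it is made. Mixed afterwards, it can bind yet stay inactive, even when mixing works for full length.

1. In week one, put the partner on a compatible plasmid and take full-length ligase through the whole procedure, alone and coexpressed, while finishing the constructs. Grow 50 mL, induce overnight at 18 °C, and bind the cleared lysate to 50 to 100 µL of nickel resin, assuming a His tag. Wash with 20 to 30 mM imidazole, elute with 250 mM, and spin-desalt. Titrate your partner against the ligase-only prep to find the least that gives nearly full activity.
2. In week two, purify the coexpressed deletions in two batches, each with its own full-length control. Include a coexpressed catalytically dead mutant and a partner-only prep for background. Quantify both bands against BSA on a Coomassie gel, because total protein will mislead you at this purity.
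3. Assay equal molar amounts of ligase in 10 µL reactions, with and without extra partner, at two time points in the linear range. Fifty reactions at 200 nM use only 5 µg of a 50 kDa partner. Aliquot it first to avoid repeated thawing.
4. In week three, remake the informative constructs both alone and coexpressed, and retest the inactive ones with five- to tenfold more partner, since rescue suggests weakened binding. Activity only after coexpression means the region is unnecessary for catalysis, though it may help assembly and still matter in cells. Score poorly soluble or degraded constructs as uninterpretable.

Allow roughly $600 to $800 for resin, columns and gels, leaving the rest for cloning and assay reagents.

Switch to FLAG IPs from 293s, cotransfecting the partner, if the week-one pilot is inactive, or start there if the ligase needs mammalian modifications or your constructs are already in mammalian vectors. One 10 cm dish each is usually enough, but endogenous partner can come along, so include a ligase-only transfection. I'd choose cell-free, with partner present during translation, only if cloning is the bottleneck and your assay is very sensitive, since PCR templates save time but repeats would quickly eat your budget.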